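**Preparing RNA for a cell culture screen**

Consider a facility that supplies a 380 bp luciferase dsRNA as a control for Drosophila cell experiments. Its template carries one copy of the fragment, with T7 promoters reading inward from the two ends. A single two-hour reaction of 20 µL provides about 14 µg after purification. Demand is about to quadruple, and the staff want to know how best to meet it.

Buying more enzyme would preserve an inefficient design, because polymerases approaching each other probably interfere. Instead, point two T7 promoters outward, about 225 bp apart, each transcribing its own target copy. Arrange the copies as direct repeats so that both strands are made. In vitro, this usually raises yield about three- to sevenfold. End each copy with three terminators and trim the RNA with RNase T1, which leaves fewer apparent multimers than run-off transcription. Because the evidence covers few targets, confirm the gain in a small reaction before scaling up.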